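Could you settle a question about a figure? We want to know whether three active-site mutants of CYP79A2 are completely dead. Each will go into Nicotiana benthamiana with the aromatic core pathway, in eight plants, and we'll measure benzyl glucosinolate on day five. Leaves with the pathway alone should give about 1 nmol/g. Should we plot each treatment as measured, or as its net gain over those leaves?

A net gain takes something made in one set of living tissue and assumes that it was also made in another. Whenever a treatment can alter the source of a background, that may mean deducting material that was never there.

Your background presumably comes from the leaf's own oximes, and it can disappear when a highly active CYP79 is present, perhaps through competition. Weak mutants may suppress it less. But if one makes 1 nmol/g while the host's share falls away, its net gain is zero, and you would call a working enzyme dead.

So plot the values as measured, because the pathway-only leaves aren't a fixed blank. Add leaves expressing CYP79D2, which uses valine and isoleucine, keeping downstream genes and strain doses identical, and show both controls and the detection limit. If CYP79D2 lowers the benzyl background, subtraction is unsafe. Label any mutant that matches the pathway-only leaves as unresolved with this pathway, since its signal could be all host or all enzyme. Before calling it dead, repeat with the aliphatic core set and assay oxime formation in microsomes given phenylalanine alone.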